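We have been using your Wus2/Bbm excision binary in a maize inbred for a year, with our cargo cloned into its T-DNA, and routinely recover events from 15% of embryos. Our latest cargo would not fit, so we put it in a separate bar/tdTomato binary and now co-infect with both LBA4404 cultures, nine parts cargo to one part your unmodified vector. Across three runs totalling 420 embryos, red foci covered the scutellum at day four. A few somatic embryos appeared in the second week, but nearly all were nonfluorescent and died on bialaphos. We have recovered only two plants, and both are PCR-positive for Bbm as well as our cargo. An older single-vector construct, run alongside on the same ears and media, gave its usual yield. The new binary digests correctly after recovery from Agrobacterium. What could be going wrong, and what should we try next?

Most likely, the excision vector makes too little Wus2 to stimulate neighboring cells. At 9:1, few cargo cells get morphogenes, which explains the nonfluorescent embryos and why both survivors carry Bbm. Check the map for Axig1:Wus2, a weak cassette that suffices when cargo and morphogenes share a cell.

If it's there, switch to a helper with strong Wus2 expression, such as enhancer-boosted PLTP:Wus2, at 9:1. PLTP on Bbm alone is unlikely to do. Confirm the diagnosis by running both helpers on split ears, counting red somatic embryos at two weeks.

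While you wait, compare 9:1, 1:1 and 1:3 cargo to morphogene at your usual total OD. More co-delivery may help, though probably not back to 15%. Induce excision as usual, then screen for Bbm and Cre loss, since both plants retained Bbm. Any remaining helper footprint can segregate away if unlinked.

If red embryos form but die, check the new bar cassette. If they stay rare, put both T-DNAs in one strain.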